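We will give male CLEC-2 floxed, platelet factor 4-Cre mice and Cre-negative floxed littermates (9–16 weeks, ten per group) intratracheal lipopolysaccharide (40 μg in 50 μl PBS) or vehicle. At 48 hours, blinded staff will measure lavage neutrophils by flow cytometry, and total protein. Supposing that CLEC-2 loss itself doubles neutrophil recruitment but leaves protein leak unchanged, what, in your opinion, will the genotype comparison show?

Let's start with what we physically measure. Flow cytometry counts neutrophils washed out of the airspaces, while the protein assay responds to any protein there, mostly leaked plasma. If CLEC-2 did nothing, we would expect lipopolysaccharide to raise both readouts equally in the two genotypes, unless something else separated them.

Could Cre do that? It can damage DNA, and only one group carries it. But platelet factor 4-Cre is expressed mainly in megakaryocytes, with limited activity in leukocytes, and is generally well tolerated. To mimic or cancel a twofold effect, it would have to change neutrophil supply or trafficking substantially, which is unlikely.

Could blood supply the signal? These knockouts have blood-lymphatic mixing, and platelets help prevent bleeding in inflamed tissue. Blood holds roughly a thousand neutrophils per microlitre, however, against roughly a million in an inflamed lavage, so doubling the count would take something like a millilitre. Protein is more sensitive to bleeding, but appreciable extra bleeding during inflammation would itself be increased leak, which we have supposed absent. The vehicle groups would reveal a baseline difference, and red cells in the lavage would flag contamination.

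So we should see about twice as many lavage neutrophils in challenged Cre-positive mice as in challenged littermates, with total protein raised similarly in both. Vehicle groups should have few neutrophils and low protein. We should compare absolute counts, because neutrophils will already dominate the lavage at 48 hours and their percentage cannot double.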